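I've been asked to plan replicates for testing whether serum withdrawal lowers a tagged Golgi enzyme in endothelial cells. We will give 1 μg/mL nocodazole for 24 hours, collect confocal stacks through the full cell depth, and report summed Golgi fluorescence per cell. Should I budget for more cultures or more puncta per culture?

Scattered spots invite me to treat each as one unit. Wherever units join unseen, that gives too few units with too much in each, much as a DNA clone carrying two unrelated inserts can be read as carrying one. Here, about half the puncta can be paired mini-stacks, inflating per-stack content roughly 1.5-fold. Laboratories disagree on this, so I would check punctum lengths if I wanted that quantity.

But my readout is the total per cell. Two stacks contribute the same sum together or apart, even if serum changes their pairing. I'll subtract background, sum each cell's signal and average within cultures, with no pairing correction. The budget goes to independent cultures, which are my replicates.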